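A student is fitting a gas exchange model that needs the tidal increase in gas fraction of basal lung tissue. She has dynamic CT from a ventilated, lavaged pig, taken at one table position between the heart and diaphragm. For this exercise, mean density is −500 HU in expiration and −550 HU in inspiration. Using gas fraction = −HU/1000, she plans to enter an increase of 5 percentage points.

The table position is fixed, but the lung moves caudally on inspiration, so her two readings sample different tissue.

**1. Is her input likely to be too high or too low?**

It is probably too low. Despite basal collapse, pig lung at this level grows locally denser towards the hila, by about 3 HU/mm, or 0.3 percentage points less gas per millimetre. The incoming tissue therefore disguises some of the gain in aeration.

**2. What should she enter if the cranial gradient g is 3 HU/mm and caudal displacement d is 4 mm?**

Tissue change = observed change − g × d = −50 − 12 = −62 HU. She should enter about 6.2 points. Her original input would be about a fifth too small.

**3. What must she check before trusting the model?**

Laboratories disagree about the gradient, and the correction lacks direct validation. She should obtain g from three simultaneous adjacent inspiratory slices during ventilation, excluding large vessels and bronchi, and d from deformably registered volume scans. She should then compare tracked and fixed-plane changes in those volumes.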